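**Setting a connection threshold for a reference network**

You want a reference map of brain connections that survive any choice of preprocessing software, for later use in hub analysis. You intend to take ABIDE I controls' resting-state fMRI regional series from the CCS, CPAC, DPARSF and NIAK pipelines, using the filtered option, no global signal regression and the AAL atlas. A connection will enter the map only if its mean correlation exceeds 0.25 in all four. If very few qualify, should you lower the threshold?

Repair the inputs before touching the threshold. In this release, NIAK's "filtered" series are not band-passed and equal its unfiltered ones, while the other three are filtered. Your rule would mix software differences with filtering differences.

For a few subjects, subtract each pipeline's unfiltered series from its filtered series. A maximum absolute difference of zero means the option changed nothing. Plot power spectra using each site's repetition time, since identical files could also both be filtered. A 0.01–0.1 Hz filter leaves a sharp drop above 0.1 Hz, which NIAK lacks. Confirm across subjects, then rebuild from unfiltered series throughout.

Expect NIAK to remain the main obstacle. Its connectivity here is much weaker even after matching, for reasons still unexplained. Its within-network minus between-network correlation is near zero, against roughly 0.05–0.25 for the others, depending on atlas. Requiring unanimity lets the weakest pipeline veto connections.

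Check NIAK's region order and alignment, and count the surviving connections with and without it. Keep your threshold, build the working map from the other three, and report NIAK separately.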